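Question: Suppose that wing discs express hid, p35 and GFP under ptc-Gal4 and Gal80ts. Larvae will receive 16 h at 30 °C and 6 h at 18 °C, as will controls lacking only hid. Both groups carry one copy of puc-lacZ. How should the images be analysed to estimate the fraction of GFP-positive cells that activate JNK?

Model answer: The puc-lacZ insertion disrupts a JNK inhibitor, but both groups carry one copy, so its dosage doesn't confound the comparison.

More to the point, cells given a lethal stimulus are being scored by a product they must maintain. Dying cells can lose such products and be miscounted as negative. After a long hid pulse with recovery, this ordinarily happens to puc-lacZ, probably through apoptosis itself, making survivors seem the only responders. Hence the usual need for a 6 h pulse and 6 h of recovery.

That loss requires cells to proceed with dying. Here p35 blocks the effector caspases, and the resulting undead cells retain the reporter. Keep the 16 h pulse, set a threshold from the controls, and divide reporter-positive GFP cells by all GFP cells, treating each larva as a replicate.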